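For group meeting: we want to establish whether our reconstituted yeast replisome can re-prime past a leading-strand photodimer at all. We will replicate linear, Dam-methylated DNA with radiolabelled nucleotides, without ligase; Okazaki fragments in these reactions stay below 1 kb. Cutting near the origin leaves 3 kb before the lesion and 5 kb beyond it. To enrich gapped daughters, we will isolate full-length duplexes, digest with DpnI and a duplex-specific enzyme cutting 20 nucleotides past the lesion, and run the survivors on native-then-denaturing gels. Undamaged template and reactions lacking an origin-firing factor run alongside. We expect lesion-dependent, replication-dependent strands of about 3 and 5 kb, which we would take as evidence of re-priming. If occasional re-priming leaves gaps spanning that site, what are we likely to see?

The claim depends on whether anything other than re-priming can put a labelled strand of about 5 kb in a digestion-resistant, full-length molecule.

The diagnostic enzyme does more than remove background, because cutting a fully replicated daughter itself produces strands of about 3 and 5 kb. On a denaturing gel alone, that would mimic the result. Here, however, those strands belong to separate, shorter duplexes, which the native dimension resolves from survivors of about 8 kb. A daughter whose gap spans the site should stay intact and release its two strands only on denaturation. Incomplete digestion of continuous daughters, including any made by lesion bypass, would give an 8 kb strand instead.

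Omitting ligase preserves the discontinuity but also leaves nicked lagging-strand daughters, some of which might escape cutting. Their fragments are below 1 kb, so they cannot supply the long strand. Unwinding past the lesion without restart would also protect the site, but would give only the stalled 3 kb strand. That band alone therefore says nothing about re-priming.

The radiolabel can enter unreplicated template through synthesis at nicks. DpnI should destroy those fully methylated molecules, and the reaction lacking the firing factor would expose any remainder. DpnI can also attack hemimethylated daughters, though much more slowly. That would cost signal rather than create a lesion-specific 5 kb strand, and substantial overdigestion would show as fragmentation of the undamaged products.

Finally, the enrichment discards events that re-prime within the 20 nucleotides before the site. This limits any estimate of frequency, but you are asking whether re-priming happens at all, and the gaps in question span the site.

If such events occur, I would expect a stalled strand near 3 kb and a weaker, broader signal at or somewhat below 5 kb, aligned beneath the full-length native position and dependent on both lesion and origin firing. The breadth would reflect variable priming positions, and the 3 kb signal may be boosted by molecules that never restarted. Very rare events could fall below detection, so a blank would not exclude them. The expected pair would be good evidence of re-priming, and I recommend going ahead as planned.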